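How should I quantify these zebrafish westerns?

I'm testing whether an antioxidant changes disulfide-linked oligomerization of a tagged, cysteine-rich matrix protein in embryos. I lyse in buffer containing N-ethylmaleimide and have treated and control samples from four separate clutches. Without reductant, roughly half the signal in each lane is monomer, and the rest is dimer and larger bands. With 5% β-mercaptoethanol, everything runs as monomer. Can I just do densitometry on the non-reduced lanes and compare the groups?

Yes, that is the right analysis for these samples.

The time to worry is when a protein has so many disulfides that every non-reduced sample runs entirely as oligomer. Lightly and heavily crosslinked subunits then look alike, and you need intermediate reductant doses to tell them apart. About half of your signal is monomer without any reductant, so the oligomer fraction has room to move in either direction. You have no need for a titration.

I would proceed as follows.

1. Continue blocking thiols at lysis, and handle all embryos the same way, so that bonds formed in the tube do not pass for a treatment effect.
2. Make non-reduced and reduced portions of each lysate at equal protein concentrations, and heat them for the same time.
3. Put each clutch's control and treated samples in neighboring lanes. Separate the reduced samples from the non-reduced ones with a reductant-free lane, since β-mercaptoethanol spreads sideways. Lysate from embryos lacking the tag works well there and also reveals nonspecific bands.
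4. Leave the stacking gel and wells on during transfer, and image without saturating any band.
5. Subtract background and work out oligomer/(monomer + dimer + oligomer) within each non-reduced lane. Use the same band boundaries throughout.
6. Check expression separately in the reduced lanes, normalized to total protein. Your oligomers collapse completely, so that monomer band is a fair measure of the amount present.
7. Take the treated minus control difference for each clutch, and report the mean with its confidence interval. You have four biological replicates, regardless of how many gels you run.

When you write it up, call the result the oligomer fraction in thiol-blocked extracts. Large and small species can extract and transfer with different efficiencies, so the number is suitable for comparing your groups but need not equal the fraction inside a living embryo.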